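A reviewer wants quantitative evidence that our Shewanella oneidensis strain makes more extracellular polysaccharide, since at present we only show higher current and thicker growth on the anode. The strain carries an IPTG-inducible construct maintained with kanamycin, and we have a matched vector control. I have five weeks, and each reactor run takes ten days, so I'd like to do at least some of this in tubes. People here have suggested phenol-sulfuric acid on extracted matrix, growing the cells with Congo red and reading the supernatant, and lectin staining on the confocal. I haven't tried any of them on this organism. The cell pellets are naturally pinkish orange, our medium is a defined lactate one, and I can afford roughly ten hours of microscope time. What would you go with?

I'd use phenol-sulfuric acid as the main measurement, supported by lectin imaging of the anodes. It answers the reviewer most directly. Congo red also binds proteins, and kanamycin may precipitate it and mimic binding, as the related gentamicin can. If you try it, first incubate and spin cell-free dye medium with and without kanamycin to check for dye loss.

1. In week one, practise the extraction and start a reactor run. Grow both strains with and without IPTG, keeping kanamycin and aeration identical.

2. In weeks two and three, assay at least four independent cultures per condition, using 10 to 25 mL each and including wall growth. Pellet the cells, save the supernatant, and extract with sodium-form cation exchange resin (about 70 g per g dry biomass) in cold buffer for one to two hours. EDTA is a workable alternative, but risks more lysis.

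3. Clarify both fractions, precipitate overnight with three volumes of cold ethanol, then redissolve and dialyse. Process sterile medium as a blank.

4. In glass tubes in a fume hood, mix 200 µL sample, 200 µL 5% phenol and 1 mL concentrated sulfuric acid. Read at 490 nm after 30 minutes against 10 to 100 µg/mL glucose. Include blanks without phenol for background colour, and report glucose equivalents per mg cell protein, so that extra growth cannot explain the result.

5. Finish a second reactor run by week four, leaving week five spare. Split each anode between extraction and imaging, since aerobic tubes may not reproduce the electrode phenotype.

6. Spend two confocal hours testing concanavalin A and wheat germ agglutinin with a nucleic acid counterstain. Use the rest for about five random stacks per anode at fixed settings, reporting lectin volume relative to cell volume.

Your pellets' colour comes from cytochromes. Some occur naturally in the matrix, but a strongly pink extract should prompt a lysis check and shorter extraction. If the sugar signal is weak, scale up the cultures and redissolve in less water.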